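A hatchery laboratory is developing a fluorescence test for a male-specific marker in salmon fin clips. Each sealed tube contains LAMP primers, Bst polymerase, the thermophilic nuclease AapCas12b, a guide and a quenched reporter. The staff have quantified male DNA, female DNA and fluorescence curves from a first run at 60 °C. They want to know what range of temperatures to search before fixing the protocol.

The search range follows from how fluorescence accumulates. Let A(T,t) be the amplicon available at temperature T and time t, f(T,t) the fraction of nuclease still functional, and k(T) its cleavage rate in the mix. Before nuclease or reporter becomes limiting, approximately:

Signal above background ∝ ∫ k(T) × f(T,t) × A(T,t) dt.

Warming towards LAMP's optimum increases A. If k or f collapses along the way, the product peaks at a cooler temperature, particularly because repeated reporter cleavage makes a little amplicon sufficient. This is why a moderately heat-tolerant enzyme such as SfaTnpB can require a one-pot temperature below 50 °C.

Here, however, the nuclease is thermophilic. AapCas12b works well around 60 °C, so k and f stay high where A grows quickly. Dropping into the forties would sacrifice amplification to protect activity that is already secure.

The ordinary search therefore applies. Run complete reactions across 50–65 °C with matched no-template controls, then repeat the best settings on diluted male DNA. Select the one that consistently detects the lowest input within a fixed time, and confirm that female samples stay negative.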